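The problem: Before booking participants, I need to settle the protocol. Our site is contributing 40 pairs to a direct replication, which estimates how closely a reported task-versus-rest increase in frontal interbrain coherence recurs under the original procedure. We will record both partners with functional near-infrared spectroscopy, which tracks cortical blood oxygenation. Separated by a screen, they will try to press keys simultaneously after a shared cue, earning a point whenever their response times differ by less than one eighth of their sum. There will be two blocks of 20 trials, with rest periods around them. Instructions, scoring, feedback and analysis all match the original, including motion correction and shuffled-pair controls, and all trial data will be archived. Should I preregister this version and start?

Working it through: Our contribution comes down to task coherence minus rest coherence, averaged over 40 pairs. To get there, the task has to change each person's behaviour, that has to change frontal blood oxygenation, and the two optical signals have to keep a steadier relationship than they do at rest. Where could that happen without any real coordination?

The scoring rule is one place. The allowed gap grows with the sum of the response times, so responses around 250 milliseconds allow about 60 milliseconds, whereas responses around a second allow 250. A pair could earn more points by slowing down, provided their timing scatter grows less than the window does. That would matter if I were treating points as a pure measure of cooperation. But my outcome is coherence, and the original participants faced the same incentive. If deliberate waiting affects coherence, it is part of the procedure being replicated. A fixed window would change the feedback and perhaps the strategy, making any discrepancy harder to interpret. The archived trials will let anyone examine slowing later.

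The shared cue could also align two brains that are responding independently. Shuffled pairs already address this to the extent that trial timing is common across pairs. They cannot remove everything specific to a pair, such as matched breathing or scalp blood flow, so a positive result might not reflect neural coupling. Still, that limits the explanation of the effect equally in both experiments, and I am estimating whether it recurs.

Could our number differ from the original for an irrelevant reason? Keypress movement could inflate it, but the movements and the correction are the same. Rest periods and analysis choices could shift the baseline, but we are following the original there too. Forty pairs may leave a fairly wide interval, which is acceptable for one site contributing to a larger estimate.

I am confident that the protocol answers the question it was chosen for, and that repairing its quirks would make it a poorer replication. I will preregister this version unchanged and start booking.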